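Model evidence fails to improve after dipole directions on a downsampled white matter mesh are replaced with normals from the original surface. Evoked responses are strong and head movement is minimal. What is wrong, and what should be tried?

Probably nothing is wrong. On a white matter mesh of around 30,000 vertices, restoring the original normals or averaging them over patches turns the dipoles by only about 10 degrees, and even clean MEG needs roughly 15 to tell orientations apart. Much coarser meshes may behave differently. These normals also all describe one boundary, which cortical columns need not cross at right angles.

I'd try link vectors next, joining each retained white matter vertex to its corresponding pial vertex to approximate the cortical columns. They differ from white surface normals by about 25 degrees and tend to fit strong evoked responses better. Downsample both surfaces with the same indices to preserve the pairing, and keep the sources on the white surface.

Before rerunning, check that the change reached the model. If the evidence is identical, the software probably reused cached lead fields or recalculated normals from the downsampled faces. Force a rebuild (in SPM, move the old SPMgainmatrix file aside) and confirm that the gain matrix differs. If the evidence is much worse, check for mismatched vertex indices or normals left in MRI coordinates. Plot the vectors on the mesh and inspect the angles between old and new. Expect little gain if the mean is below about 15 degrees, while a broad spread centred near 90 suggests a bug.

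For the next run, compare downsampled normals, original normals and link vectors, with randomised orientations as a control. Keep the data, time window, spatial and temporal modes and inversion settings identical. In particular, make the spatial reduction independent of the lead fields, or the free energies will describe different data. A log evidence difference above about 3 is meaningful, ideally repeated across participants.

If link vectors don't help either, check coregistration, since a still head can be consistently misplaced. Inspect the scalp and fiducial alignment, then repeat the comparison with perturbations of about 2 to 5 mm and 2 to 3 degrees. A clear evidence peak away from your current alignment points to registration error.

If the anatomical models all beat the control but tie with one another, your data don't distinguish them, and I'd use link vectors and move on. If alignment remains uncertain, fall back on a loose orientation constraint of about 0.2.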